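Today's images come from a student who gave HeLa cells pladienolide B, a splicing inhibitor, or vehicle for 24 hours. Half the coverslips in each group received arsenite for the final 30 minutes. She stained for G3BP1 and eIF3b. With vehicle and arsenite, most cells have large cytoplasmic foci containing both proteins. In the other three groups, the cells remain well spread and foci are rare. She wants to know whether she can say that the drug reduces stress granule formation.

The arsenite in that last half hour is what makes these images readable. Experiments with splicing inhibitors go wrong when drug and vehicle are compared only in resting cells. The control then has almost no granules to lose, so suppression is invisible. Worse, any small G3BP1 puncta that the drug produces may be mistaken for stress granules, which reverses the apparent effect.

Our student has neither difficulty. Her vehicle cells were challenged and assembled granules, so there was room for a decrease. Those granules arose under a standard inducer and contain eIF3b, and the drug alone left no unexplained puncta to identify.

She should therefore count in the ordinary way. She codes the images, applies one threshold to all four groups, and divides granule-positive cells by total cells scored. She then compares drug with vehicle under arsenite, using independent experiments as her replicates. Her reading is right: at this dose and time, pladienolide B suppresses the assembly of stress granules in response to arsenite.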